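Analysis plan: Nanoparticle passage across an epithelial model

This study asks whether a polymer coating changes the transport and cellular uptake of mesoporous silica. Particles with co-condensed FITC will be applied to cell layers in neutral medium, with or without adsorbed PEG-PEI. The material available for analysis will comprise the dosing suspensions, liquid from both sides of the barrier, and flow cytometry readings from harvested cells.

**Rationale.** Equal fluorescence will not be taken to mean equal mass. The coating can lower brightness some 5 to 20 times, although its positive charge suggests an increase. Because support for this range is limited, we will measure each formulation.

**Primary outcome.** Each dosing suspension will supply its own standards in matching medium. Standards, blanks and samples will be adjusted to 1 M NaOH and rocked overnight, dissolving the silica and equalising the dye's environment. We will excite near 490 nm, record near 520 nm and report (signal − blank)/slope.

**Brightness check.** Identically incubated and washed particles will be read at one gain and silica concentration to give R = (coated − blank)/(bare − blank). Recovery towards 1 after digestion will point to an environmental effect. A persistent shortfall will suggest dye loss, which we will check in the retained washes.

**Limits.** Weak signals beyond the barrier may represent free dye. Cytometry will remain qualitative, even with R known, because intracellular pH also alters emission. Uptake differences will require confirmation with a pH-insensitive label.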